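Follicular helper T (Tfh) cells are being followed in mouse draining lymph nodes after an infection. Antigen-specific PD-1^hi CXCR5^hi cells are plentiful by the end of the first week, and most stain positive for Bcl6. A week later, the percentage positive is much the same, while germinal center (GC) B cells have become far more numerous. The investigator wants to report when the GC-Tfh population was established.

**Likely explanation.** One gate is capturing two stages. Priming by dendritic cells raises Bcl6 enough to score positive, but only to an intermediate level. Further differentiation, which depends on B cells, takes it much higher. In influenza, the high gate is occupied by days 6–7, whereas GCs begin after day 7 and peak around day 14. Counting every positive cell therefore dates GC-Tfh cells too early.

**Remedy.** The first and third steps matter most.

1. Determine whether each time point has GCs, using both GC B cell numbers and sections stained for GL7+ IgD-negative regions.
2. Apply identical CXCR5-negative, intermediate and high gates to antigen-specific CD44^hi CD4+ cells on all days.
3. Replace percent positive with Bcl6 mean fluorescence intensity (MFI), from antibody staining or a protein reporter.
4. Work out (high MFI − naive MFI) / (intermediate MFI − naive MFI). A result close to 1 fits the stage before GCs, and peak GCs should give a much larger one. List the raw MFIs as well, because a changing denominator also moves the ratio.
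5. Date GC-Tfh cells from the first sample with both GCs and Bcl6 clearly above intermediate. Confirm that their frequency rises and falls with GC B cells.
6. When early expansion is over, separate intermediate cells into Tigit+ IL-7Rα-negative cells, inclined toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, inclined toward memory. Look for increasing Bcl6 from Tigit-negative to Tigit+ to GC-Tfh. In influenza, expect Tigit on nearly all responders around day 7 and about half of intermediate cells by day 14.

**If the pattern differs.** Results from different labs are mixed, so test the rise in a pilot timed to your model's GCs. A late fall in Bcl6 may reflect waning GCs. These measurements cannot tell you whether a given early cell later enters a GC.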